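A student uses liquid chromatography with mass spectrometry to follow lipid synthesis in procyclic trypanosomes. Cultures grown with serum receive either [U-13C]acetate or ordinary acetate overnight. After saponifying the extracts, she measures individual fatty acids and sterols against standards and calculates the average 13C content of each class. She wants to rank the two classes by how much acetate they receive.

**Question 1. If only endogenous sterols show enrichment, can she conclude that acetate bypasses fatty acids?**

She cannot. On any mass spectrometer, excess enrichment is approximately tracer carbon divided by pool carbon. These cells send similar amounts of acetate into both classes, but their fatty acid pool is five to ten times larger. Scavenging can fill that pool without adding label, so its size helps conceal synthesis against natural 13C. She should predict the excess from independent estimates of incorporation and pool carbon, then compare it with variation among unlabelled cultures.

**Question 2. What should she do if the predicted excess is close to that variation?**

She should switch to 14C, whose natural background is negligible. She incubates roughly 10^8 cells in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours, keeping glucose, threonine and leucine fixed. She extracts the lipids and treats them with methanol and sulfuric acid (40:1) for an hour at 80°C. After separating fatty acid methyl esters from sterols on a thin-layer plate, she counts each band.

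Band dpm divided by the medium's dpm per nmol of total acetate gives nmol incorporated, which she expresses per hour per 10^8 cells. This ranks the classes by retained label. It misses other precursors and carbon released during synthesis.

**Question 3. What can her original measurements still tell her?**

Plotted species by species, they identify the sterols made. Labelled endogenous sterols demonstrate uptake, and imported cholesterol should stay at background. Flat fatty acids are below detection and support only an upper limit, calculated as the smallest detectable excess times pool carbon. She should convert that to acetate equivalents and compare it with the radioactive measurement. Evidence for this pattern is limited to one strain, and dilution may be only part of the cause. Examining individual isotopologues could reveal label that her averages miss.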